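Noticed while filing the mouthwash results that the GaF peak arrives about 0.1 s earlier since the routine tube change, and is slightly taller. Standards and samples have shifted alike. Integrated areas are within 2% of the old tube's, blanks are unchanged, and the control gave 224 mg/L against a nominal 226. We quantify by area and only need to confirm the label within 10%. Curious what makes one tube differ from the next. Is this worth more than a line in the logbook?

No, a line in the logbook is enough. Your areas agree within 2%, the blanks haven't moved, and the control is at 99% of nominal, comfortably inside what you need for a 10% label check. The results can be filed as they are.

Tubes differ slightly in wall thickness, mass and electrical resistance, and each seats a little differently against the contacts, so the same program gives a slightly different real heating rate. If there's a platform, its thermal contact with the wall also affects when the sample gets hot. With the temperature climbing at around a thousand degrees per second, a modest difference can visibly move the peak.

You're also comparing a worn tube with a fresh one. Repeated firing roughens the pyrolytic surface and changes the distribution of any coating or modifier, which affects how the droplet spreads and how readily gallium and fluorine are released. A fresh surface can let them go over a shorter interval. About the same amount of GaF then passes through the beam in less time, giving an earlier, taller peak with nearly the same area. That's a good reason to quantify by area, and standards and samples shifting together is just what you'd expect from a tube effect.

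For the entry, something like this would do: "Routine tube change. GaF peak about 0.1 s earlier and slightly taller in standards and samples. Areas within 2%, blanks unchanged, control 224 mg/L against 226. No action needed." Add the tube lot and save a control trace if convenient, since it makes a handy reference as this tube ages.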